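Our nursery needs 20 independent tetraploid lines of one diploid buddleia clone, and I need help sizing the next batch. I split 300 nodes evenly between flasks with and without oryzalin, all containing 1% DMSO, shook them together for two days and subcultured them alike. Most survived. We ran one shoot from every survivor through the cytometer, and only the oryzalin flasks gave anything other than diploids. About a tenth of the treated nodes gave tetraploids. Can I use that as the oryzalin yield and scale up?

The detail that matters is that your drug-free shoots went through the cytometer and were all diploid. Nodes shaken with solvent can sometimes give tetraploids and mixoploids without an antimitotic, which makes a modest yield ambiguous when controls are missing, tiny or scored only for survival. Yours were concurrent, matched and numerous. With no polyploids among n shoots, the 95% upper limit is roughly 3/n, which puts any background well below your treated yield. You can go ahead with the usual calculation.

1. Tally the treated shoots as diploid, mixoploid, tetraploid or octoploid. Count only tetraploids toward your target, with one line per original node.
2. Divide the tetraploid count by the 150 nodes that entered the oryzalin flasks. Call this yield p. Record yield per survivor and mortality too, but plan with p, because it already allows for deaths.
3. Calculate a 95% Wilson confidence interval for p, and report both as the yield of your oryzalin treatment.
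4. Subtract the lines you already hold from 20 to get k, the number still needed.
5. Calculate k/p, the number of nodes that would supply those lines on average. At your yield, that means about ten nodes for each missing line. A batch of exactly that size will often fall short, so divide k by the lower confidence limit instead to give yourself a margin.
6. Keep the clone, dose, solvent, shaking and recovery schedule the same, since the estimate belongs to those conditions. Spread the nodes over several flasks so that losing one does not ruin the batch.
7. Screen the new shoots as before, and retest the tetraploids after further growth to check that they are stable.

You do not need to adjust the yield or repeat the first experiment before starting.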